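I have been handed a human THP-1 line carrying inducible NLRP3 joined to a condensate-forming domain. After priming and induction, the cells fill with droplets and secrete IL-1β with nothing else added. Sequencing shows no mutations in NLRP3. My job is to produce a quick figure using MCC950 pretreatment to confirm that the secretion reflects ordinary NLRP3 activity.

Droplets plus trigger-free secretion catch my attention. Forced clustering probably loosens the closed NACHT conformation that MCC950 stabilizes, so even unmutated protein made in the drug's presence may resist. I couldn't read that as NACHT bypass. The evidence comes from a few mouse-cell fusions, so I must check our human line directly. I'll titrate oridonin, RRx-001, CY-09 and G5 alongside MCC950, keep doses that spare a trimerized pyrin domain, and verify MCC950 on nigericin-stimulated wild type. Suppression by the others, plus a silent Walker A mutant, would show that NACHT still drives secretion.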